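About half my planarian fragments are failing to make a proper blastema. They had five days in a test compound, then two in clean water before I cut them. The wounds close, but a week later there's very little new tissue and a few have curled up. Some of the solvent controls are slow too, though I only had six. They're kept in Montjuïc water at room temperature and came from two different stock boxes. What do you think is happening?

I suspect a background problem with the animals or solvent, since some controls are slow too, possibly with compound toxicity on top. Closed wounds, little blastema and ventral curling are typical of neoblast loss, but six controls are too few to pin that on the compound.

First, sort your results by stock box, if you can trace them. Failures concentrated in one box suggest unhealthy or differently fed stock, so set that box aside. If both are affected, check the solvent and conditions. Keep DMSO, if that is what you used, at or below 0.1%, make fresh Montjuïc water and hold the animals near 20°C, as a cool room slows regeneration. Curling only in treated fragments would implicate the compound, whose effects could easily outlast two days of washout.

Keep the current fragments until day 14. Slow ones should catch up and form eyes, whereas those lacking neoblasts usually regress and lyse.

For the repeat, use size-matched animals starved for a week, with 15 to 20 each in water, solvent and two or three compound doses, split evenly between boxes. Cut at the same level and compare like fragments. Fix a few extras on cutting day for phospho-histone H3 or piwi-1 staining, which will show whether the compound has hit the neoblasts. If even the water controls lag, start from fresh stock.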